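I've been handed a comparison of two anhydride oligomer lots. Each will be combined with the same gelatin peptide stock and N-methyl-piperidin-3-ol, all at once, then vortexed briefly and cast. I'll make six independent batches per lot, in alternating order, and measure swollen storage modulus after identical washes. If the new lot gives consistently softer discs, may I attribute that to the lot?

Cross-linking will begin during mixing, so I should ask whether anything needs time to dissolve first. If it did, the network could form around it, and softness might reflect handling. That is the trouble when concentrated K₂HPO₄ is the base: it precipitates the peptide, probably by salting out, and the pair must be mixed until clear before oligomer is added.

My base, however, is the organic amine. There is no concentrated phosphate in these tubes, and with this base a brief vortex of all three stocks works, with no detectable gain from premixing. Since peptide, casting and washing are shared, a difference well beyond the batch scatter would point to the oligomer lot. I'll keep the one-step mixing and read the result that way.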